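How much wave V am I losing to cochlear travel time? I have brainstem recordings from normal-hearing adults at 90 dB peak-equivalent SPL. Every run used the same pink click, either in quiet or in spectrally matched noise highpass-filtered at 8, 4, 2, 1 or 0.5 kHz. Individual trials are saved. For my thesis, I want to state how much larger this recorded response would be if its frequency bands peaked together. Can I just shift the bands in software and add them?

Best answer: Yes, shifting and adding answers your question.

That approach misleads when it is used to predict the response to a loud chirp. Intense low frequencies excite the cochlear base as well as the apex, and a chirp delivers them before the high frequencies. This staggering probably explains why basal responses shrink, particularly with pink spectra. But all your runs used a click, and you are asking about that click's response. Moving a waveform in software does not change how the cochlea was driven, so the loss does not arise.

You can proceed in the ordinary way.

1. Split each listener's trials into two independent halves, and average each masking condition within each half.
2. Subtract the 8 kHz masked response from the quiet response to get the band above 8 kHz. Subtract the 4 kHz response from the 8 kHz response to get the 4–8 kHz band, and continue downward. The 0.5 kHz masked response is itself the lowest band.
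3. Find the wave-V latency of each band in the first half. Expect later peaks in lower bands.
4. Use those latencies to shift the second half's bands to a common wave-V time, and sum them. Keeping the halves separate matters because noise peaks can also be aligned, inflating the result.
5. Sum the same bands without shifts. This reconstructs the quiet response and is your reference.
6. Measure wave V identically in both sums, for example by integrating absolute amplitude over about 5–9 ms, adjusted to your latencies.
7. Calculate 100 × (aligned − unaligned)/unaligned. Swap the halves, repeat, and average the two estimates.
8. Bootstrap over listeners for a confidence interval.

Report the result as the gain from removing latency differences between the bands of your click response. You need no further recordings for that claim.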